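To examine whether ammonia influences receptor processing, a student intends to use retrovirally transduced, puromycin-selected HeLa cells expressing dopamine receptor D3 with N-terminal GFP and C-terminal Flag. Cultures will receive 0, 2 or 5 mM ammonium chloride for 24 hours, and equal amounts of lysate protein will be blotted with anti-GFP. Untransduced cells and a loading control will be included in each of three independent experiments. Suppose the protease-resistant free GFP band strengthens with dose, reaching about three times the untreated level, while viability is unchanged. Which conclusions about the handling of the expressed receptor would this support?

I start with what the band represents. GFP's compact fold outlasts the receptor it was attached to, so free GFP is an intermediate, made by cleavage and removed by slower digestion. A dose-dependent tripling, with loading controlled, viability unchanged and no band in untransduced cells, would be a real change in that pool.

Could I read it as three times as much receptor degradation? That would require GFP removal to stay constant. Ammonia accumulates in acidic compartments and raises their pH, and an N-terminal GFP faces the lumen, where it meets the affected proteases. Partial neutralisation at 2–5 mM could readily allow clipping to continue while slowing GFP destruction enough to explain the whole rise. Increased delivery to lysosomes or increased synthesis could contribute, but this band can't separate them.

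I also wonder whether the tags make the response peculiar to this construct. GFP could affect export from the endoplasmic reticulum, and Flag could disturb interactions at the receptor's short tail. But the same construct is present at every dose, so the tags can't create the dose response by themselves. They would matter for extrapolating to native D3 in neurons, whereas the question here concerns the expressed receptor.

I would conclude that the tagged receptor undergoes proteolytic processing and that ammonia alters its handling in a dose-dependent way, causing a GFP-containing fragment to accumulate without overt toxicity. The likeliest explanation is slower lysosomal clearance of that fragment. I wouldn't claim faster receptor degradation, loss of surface receptor or an effect specific to D3. To establish which step changes, I would quantify the full-length receptor with anti-GFP and anti-Flag, then follow both it and free GFP in a cycloheximide chase with and without ammonia.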